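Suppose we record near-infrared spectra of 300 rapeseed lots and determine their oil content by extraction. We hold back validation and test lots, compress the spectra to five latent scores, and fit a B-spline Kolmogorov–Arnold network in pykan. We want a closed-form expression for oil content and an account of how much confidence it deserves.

Training turns reference values y into network predictions n. Conversion then substitutes elementary functions for splines, giving predictions e. The equation's error therefore splits as

e − y = (n − y) + (e − n).

A repeatable network score concerns only the first term. The second depends on choosing among functions and fitting constants, which can apparently amplify floating-point noise despite a fixed seed.

To measure that term, scale its squared size by the network's variation on validation lots:

Fidelity = 1 − Σ(e − n)²/Σ(n − mean(n))².

A perfect copy scores one. Reject scores below roughly 0.5, a weakly established threshold, and check accuracy as well, since both terms contribute.

Changing seeds changes both terms, so isolating the second requires repeats with n confirmed unchanged. Its spread also differs by seed. Hence run about ten seeds and repeat at least three, including the worst and the selected one, about six times. Keep every expression, select before testing, and report both spreads with their failure counts.

Alternatively, train directly with Chebyshev, power or Gaussian radial edges. Then e equals n apart from rounding, and the second term essentially vanishes.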